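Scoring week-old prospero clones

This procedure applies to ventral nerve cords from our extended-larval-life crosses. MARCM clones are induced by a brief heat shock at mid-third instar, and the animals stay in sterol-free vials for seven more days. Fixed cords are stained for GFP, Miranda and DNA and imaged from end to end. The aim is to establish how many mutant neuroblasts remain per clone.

Many of these neuroblasts become quiescent-like and lose GFP but keep Miranda, which can mimic regression.

1. Locate contiguous clusters of supernumerary cells using Miranda only, because a GFP mask hides unlabelled survivors.
2. Omit solitary neuroblasts at positions seen in age- and diet-matched controls, because size and shape cannot distinguish them.
3. Count all cluster members, then record the GFP-positive fraction, so that cell number and labelling are reported separately.
4. Confirm that uninduced cords lack clusters, because their clonal origin is inferred and has not been independently traced.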